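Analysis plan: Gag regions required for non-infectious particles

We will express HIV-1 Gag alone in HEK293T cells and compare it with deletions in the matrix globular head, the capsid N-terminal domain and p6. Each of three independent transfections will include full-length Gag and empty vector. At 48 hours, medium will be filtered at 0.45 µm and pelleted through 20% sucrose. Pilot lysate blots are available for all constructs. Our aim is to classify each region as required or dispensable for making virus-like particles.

Classification will require thin-section electron microscopy of every construct, because assembly-defective Gag can pellet in Coomassie-visible amounts without forming particles. How often this happens is unknown.

Cells from each transfection will be fixed at harvest. We will survey plasma membrane, cytoplasm and extracellular space, expecting dense spherical shells about 100 nm wide from full-length Gag.

Both fractions will be blotted with one antibody that recognizes all constructs. Release of pelletable Gag will equal 100 × (mutant pellet/lysate) / (full-length pellet/lysate).

| Pellet band | Images | Working interpretation |
|---|---|---|
| Present | Spherical buds and free particles | Particles form |
| Present | Dense membrane patches only | Defective assembly |
| Weak or absent | Tethered particles | Scission defect |
| Weak or absent | Intracellular particles | Targeting defect |
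| Absent despite expression | No structures | Early assembly failure |

Discordant readouts will trigger imaging of the pellet. Constructs lacking usable images will remain unclassified. Where only aberrant structures appear, we will call the region necessary for recognizable particles in this system, without inferring assembly contacts, since deletions may disturb folding.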